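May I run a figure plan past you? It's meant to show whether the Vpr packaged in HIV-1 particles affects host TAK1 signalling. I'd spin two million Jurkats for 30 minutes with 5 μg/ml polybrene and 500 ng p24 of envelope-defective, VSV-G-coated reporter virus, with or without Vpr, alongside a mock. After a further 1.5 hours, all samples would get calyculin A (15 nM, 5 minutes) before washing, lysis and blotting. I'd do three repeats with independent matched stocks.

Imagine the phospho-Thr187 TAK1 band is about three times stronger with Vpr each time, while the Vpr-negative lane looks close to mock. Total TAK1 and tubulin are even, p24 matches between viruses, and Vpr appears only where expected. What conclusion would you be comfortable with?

Packaged Vpr enters with the particle and can act straight away, whereas making new Vpr from an integrated provirus takes many hours. You're lysing at about two hours. Could the incoming genome or early reverse transcripts be triggering TAK1 instead? Both viruses deliver those, along with VSV-G and matched capsid, yet the Vpr-negative lane resembles mock, so they don't explain the difference. Calyculin preserves phosphorylation in every lane, and even total TAK1 rules out a change in abundance.

So I'd be comfortable concluding that particle-delivered Vpr increases TAK1 phosphorylation at its activating Thr187 site early after entry into Jurkats, by about threefold under these calyculin-treated conditions.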